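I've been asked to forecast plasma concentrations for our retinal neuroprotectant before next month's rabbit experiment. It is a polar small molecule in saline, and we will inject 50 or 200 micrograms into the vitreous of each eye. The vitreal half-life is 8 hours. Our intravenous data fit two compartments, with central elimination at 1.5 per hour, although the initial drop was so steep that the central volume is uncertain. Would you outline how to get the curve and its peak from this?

Your data support two quite different forecasts, and you should prepare both. If drug passes straight into blood, it will peak within the first few hours. If it waits in an intermediate stage, the peak may be about half as high and arrive at 10–24 hours. Neither existing dataset measures that wait.

Begin by setting k1 = ln(2)/8 = 0.087/h. Obtain the distribution rates k3 and k4, and the elimination rate k5, from a proportionally weighted intravenous fit. Freeze all four.

Next, code the amounts in the vitreous (A), transit (B), central (C) and peripheral (P) compartments:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

dC/dt = k2·B − (k3 + k5)·C + k4·P

dP/dt = k3·C − k4·P

Counting both eyes, A starts at 100 or 400 micrograms, and everything else starts at zero. Divide C by central volume for concentration.

For the early forecast, remove B and deliver k1·A to C. For the late one, run k2 at 0.029, 0.087 and 0.26/h. The peak time is roughly ln(k2/k1)/(k2 − k1) + 1/k5, or 1/k1 + 1/k5 when the rates match, giving about 20, 12 and 7 hours. Expect a broad top.

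Most importantly, design the bleeds to catch either outcome. Use 0.25, 0.5, 1, 2, 4, 8, 12, 16, 20, 24, 36 and 48 hours, divided among rabbits as needed. A highest value at the first bleed leaves an earlier peak possible.

Once results arrive, see whether the dose-normalized curves overlap. If so, fit one k2 to both doses. Let your uncertain volume vary too, confirming that it lands within its intravenous confidence interval.

Finally, plot both models over the data. Slow transit has limited support and experience varies between labs, so this check matters. Look at the rise, summit and late decline, because total areas will agree regardless. Should k2 prove much faster than k1, use the simpler model.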